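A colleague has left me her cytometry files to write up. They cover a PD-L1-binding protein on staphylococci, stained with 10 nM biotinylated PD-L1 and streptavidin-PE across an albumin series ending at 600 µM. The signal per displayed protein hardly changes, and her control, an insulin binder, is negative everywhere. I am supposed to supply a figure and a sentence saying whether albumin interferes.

Her only control cannot bind PD-L1. That matters because this much albumin can raise true binders' signals without moving negatives, so her unchanging trace might conceal some inhibition.

Before writing, I'll repeat the full series beside a PD-L1 binder from another scaffold that ignores albumin, comparing background-subtracted, display-normalized changes from buffer. Should that protein climb while hers stays level, partial competition becomes plausible. Should both stay level, I can describe hers as equally tolerant. The upward drift is not well established across targets, so I won't assume its size.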